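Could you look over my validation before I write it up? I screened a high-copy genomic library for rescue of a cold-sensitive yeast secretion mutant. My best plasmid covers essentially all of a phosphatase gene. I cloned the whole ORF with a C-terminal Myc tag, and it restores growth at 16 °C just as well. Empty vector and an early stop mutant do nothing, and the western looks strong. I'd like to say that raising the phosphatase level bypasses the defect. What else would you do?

The deciding experiment is still missing, which is the whole phosphatase without a tag. If "essentially all" means that the insert ends before the stop codon, your library protein carries a tail encoded by the vector. Myc supplies another tail, and either could create an activity that the normal protein lacks entirely. Your controls show that the protein is made and needed, but they would look the same in either case.

1. Sequence the two places where insert meets vector, and look for the gene's own start and stop. If the frame continues into the backbone, follow it to the first stop codon and list which residues were removed and added.

2. Amplify the gene from wild-type genomic DNA, including its promoter, stop codon, and 3′ UTR. Clone it untagged into the library vector.

3. Spot this strain at 16 °C with the original hit, the Myc construct, and empty vector. Put them on the same plates, because the medium can change suppression. If the untagged gene does about as well as the hit, your dosage interpretation is supported.

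4. If it doesn't, keep the candidate. Recreate the precise library variant in a fresh plasmid, and test the full-length protein with an unrelated tail, for which Myc will serve. Match the promoter and 3′ UTR throughout.

5. Should both rescue, an altered terminus matters but the particular tail does not. Should only the library variant rescue, test its deletion and extension separately. Should the recreated variant fail, go back to the rest of the insert and any regulatory DNA it lacks.

6. Introduce a known inactivating substitution into a suppressing construct and the original plasmid. If rescue disappears while protein levels hold, phosphatase activity is required too.

For now, write only that the Myc-tagged construct is sufficient, and name the exact allele in the final paper. Evidence on such terminal effects is sparse, so your intact gene may well pass. If it fails, stability, regulation, and binding all remain possible explanations.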